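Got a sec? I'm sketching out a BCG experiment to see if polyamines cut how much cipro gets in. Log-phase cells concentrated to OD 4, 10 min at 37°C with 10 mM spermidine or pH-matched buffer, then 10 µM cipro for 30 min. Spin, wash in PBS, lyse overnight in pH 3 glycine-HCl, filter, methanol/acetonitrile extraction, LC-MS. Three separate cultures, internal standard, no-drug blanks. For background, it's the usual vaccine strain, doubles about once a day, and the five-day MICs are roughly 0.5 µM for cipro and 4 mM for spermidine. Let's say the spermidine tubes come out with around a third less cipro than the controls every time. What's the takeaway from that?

Let's imagine we got that drop and misread it. Our blanks and internal standard can't see what happened to the cells, so the first suspect is that 10 mM spermidine, at 2.5 times its MIC, killed them. But that MIC describes growth inhibition over five days in a dilute culture. We're exposing a dense suspension for 40 minutes, about 3% of a doubling time. We'd need something like a third of the cells to lose their drug, or a comparable injury across the population, within that window. That's unlikely for BCG, and a damaged envelope could just as well admit more cipro. Plating washed cells after a spermidine-only exposure would be a cheap confirmation.

Next we could suspect the spin and wash, since the internal standard doesn't track lost cells or drug leaking out. Both arms get the same handling, though, so spermidine would have to cost us an extra third each time. With substantial pellets from OD 4 suspensions and a prompt wash, we have little reason to expect that. The wash also removes much of the loosely bound surface drug that spermidine might otherwise displace, and we've already matched the pH.

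So we take the result at face value: spermidine pretreatment reduces cipro accumulation in BCG by about a third under these conditions. That fits reduced entry, plausibly through porin-like channels. A single 30-minute reading measures net accumulation, so we'd need early time points and an efflux comparison before naming the mechanism.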